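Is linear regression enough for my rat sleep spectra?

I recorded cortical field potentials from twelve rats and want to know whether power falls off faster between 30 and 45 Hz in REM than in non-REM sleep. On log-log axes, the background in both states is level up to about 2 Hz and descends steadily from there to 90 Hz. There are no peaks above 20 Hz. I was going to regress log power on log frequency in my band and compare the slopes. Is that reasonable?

Yes, go ahead with the regression.

The time to worry is when the spectrum's bend, or knee, lies in or near the band you fit. Moving the knee then changes your slope even if the underlying exponent stays put. That is why intracranial sleep comparisons over 1–45 Hz are usually better framed around knee frequency.

Your spectra turn over at about 2 Hz in both states, and your band starts fifteen times higher. For a background proportional to 1/(k + f^χ), the local log-log slope has magnitude χ/[1 + (f_knee/f)^χ]. Taking χ = 2 for illustration, the slope at 30 Hz is within half a percent of the exponent. A bend that far away has practically no influence, and your narrow band could not locate it anyway.

Average the clean spectra for each rat and state, regress log10 power on log10 frequency from 30 to 45 Hz, and run a paired test on the twelve pairs of slopes. If the REM slopes are reliably more negative, report a faster falloff in that band.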